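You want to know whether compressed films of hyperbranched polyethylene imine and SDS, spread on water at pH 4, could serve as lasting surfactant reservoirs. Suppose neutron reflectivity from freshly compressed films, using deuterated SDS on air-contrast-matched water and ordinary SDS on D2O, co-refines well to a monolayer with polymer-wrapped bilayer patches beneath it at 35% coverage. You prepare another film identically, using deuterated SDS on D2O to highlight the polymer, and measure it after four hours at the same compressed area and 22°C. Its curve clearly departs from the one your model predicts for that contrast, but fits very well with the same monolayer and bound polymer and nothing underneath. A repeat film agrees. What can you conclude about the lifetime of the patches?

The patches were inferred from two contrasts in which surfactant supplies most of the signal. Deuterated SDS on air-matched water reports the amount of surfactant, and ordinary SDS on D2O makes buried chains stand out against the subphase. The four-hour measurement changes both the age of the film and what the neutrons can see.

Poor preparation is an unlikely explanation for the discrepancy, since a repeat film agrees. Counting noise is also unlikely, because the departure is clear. Could the isotopes have changed the film itself? The co-refinement covers deuterated surfactant on mostly light water and ordinary surfactant on heavy water. It never tests both fully deuterated together. Two small shifts in the balance of assembly could be harmless separately and matter in combination, so agreement between those contrasts does not supply a starting coverage for the third.

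Simple invisibility is a poor explanation. Deuterated chains nearly match D2O, but their polymer wrapping does not, which is why the predicted curve differs. The live alternatives are patches that decayed and patches that never formed appreciably in this mixture. Both would repeat well and could leave the monolayer unchanged.

I could not predict a large isotope effect from these facts. There is limited experimental evidence from polymer and surfactant layers that coverage beneath the monolayer can vary with contrast, even down to nothing detectable, though the mechanism is unproven. Measuring this third mixture immediately after compression would test that.

I conclude that the lifetime is undetermined, and I am confident that four hours cannot be quoted as a limit. I would compare fresh and aged films using deuterated SDS on air-matched water throughout, where patches are known to be present initially and their loss would lower the surfactant excess.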